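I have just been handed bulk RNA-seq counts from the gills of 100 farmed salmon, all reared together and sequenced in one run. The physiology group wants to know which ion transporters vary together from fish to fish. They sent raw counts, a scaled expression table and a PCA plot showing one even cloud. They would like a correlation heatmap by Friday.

What would that heatmap assume? It would assume that doubling a library doubles every gene's count, which fails for many genes. One scaling factor per fish could leave some transporters rising with library size and make others fall. I could then paint a convincing block of unrelated genes, or cancel a real relationship. A single run and an even cloud tell me little about individual genes.

So first I will log the filtered raw totals, call that L, and get each scaled gene's Spearman correlation with L. With 100 fish, 2/√n is 0.2, so about 95% should sit between −0.2 and 0.2. I will look at both ends and plot every transporter against L.

If nothing stands out, I will keep their table. If there is dependence, each gene needs its own correction. Regressing each on L and correlating the residuals is a reasonable simple route. That could also strip out physiology that happens to track L, so I will check that known partners stay correlated and suggest qPCR for the key pairs.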